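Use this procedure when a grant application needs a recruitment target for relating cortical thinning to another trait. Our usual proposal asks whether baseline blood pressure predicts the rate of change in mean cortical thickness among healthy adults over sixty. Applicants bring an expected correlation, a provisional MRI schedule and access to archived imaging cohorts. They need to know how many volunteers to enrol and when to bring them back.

1. Budget for mean thickness being about as reliable as a typical region, or slightly more so. Averaging cuts real variation in thinning roughly as much as noise, so treating the mean as nearly error-free leaves a project underpowered.

2. Process all source images longitudinally. Cross-sectional processing loses substantial reliability.

3. Find comparable adults with at least four scans across more than four years. Remove nonlinear age, sex and scanner effects, fit personal slopes in percent per year, and call their variance S. Leftover noise inflates S by around a tenth, while selective dropout lowers it. Avoid two-year slopes, which mainly reflect error.

4. Find rescans separated by days to weeks. Halve the variance of the paired percentage differences to obtain E. Repeats within a session can understate error and hence recruitment needs.

5. For each schedule, sum the squared deviations of scan times from their mean to obtain T. Two scans separated by two, four or six years give 2, 8 or 18.

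6. Calculate reliability as R = S/(S + E/T). This assumes linear change and independent errors across visits.

7. Multiply the expected true correlation by the square root of R, and by the square root of the other trait's reliability. The result, r, is the correlation you can expect to observe.

8. For 80% power at a two-sided 5% level, use N = (2.80/atanh(r))² + 3, then allow for dropout. A reliability of one quarter roughly quadruples the sample required.

9. Redo the calculation with different cohorts supplying S and E, and budget toward the cautious end. A measure that excels in one dataset may be ordinary in another. Where people have three or more scans, check E/T against their squared slope standard errors.

10. If N is unaffordable, lengthen follow-up first. Doubling the duration quarters the error term, whereas adding a midpoint scan leaves T unchanged.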